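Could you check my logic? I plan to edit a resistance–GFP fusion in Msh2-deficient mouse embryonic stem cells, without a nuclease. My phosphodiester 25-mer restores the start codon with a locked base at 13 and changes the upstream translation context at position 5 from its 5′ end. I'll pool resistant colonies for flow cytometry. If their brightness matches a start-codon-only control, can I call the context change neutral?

Reply: You would be assigning a genotype to a pool by selecting for just part of it. When the other part can be shed during delivery, the pool mostly resembles the control, and real effects shrink towards zero. Here an endonuclease probably clips off position 5, leaving perhaps a tenth of colonies with the context change. Matching brightness could easily conceal a strong effect.

Keep that base attached by placing three phosphorothioates immediately 3′ of it, at 5–6, 6–7 and 7–8. Putting them at the terminus won't improve retention, and putting them further inward helps much less. Most colonies should then carry both changes, but the evidence covers only one locus. Sequence about ten, and compare confirmed double mutants with your control before calling anything neutral.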